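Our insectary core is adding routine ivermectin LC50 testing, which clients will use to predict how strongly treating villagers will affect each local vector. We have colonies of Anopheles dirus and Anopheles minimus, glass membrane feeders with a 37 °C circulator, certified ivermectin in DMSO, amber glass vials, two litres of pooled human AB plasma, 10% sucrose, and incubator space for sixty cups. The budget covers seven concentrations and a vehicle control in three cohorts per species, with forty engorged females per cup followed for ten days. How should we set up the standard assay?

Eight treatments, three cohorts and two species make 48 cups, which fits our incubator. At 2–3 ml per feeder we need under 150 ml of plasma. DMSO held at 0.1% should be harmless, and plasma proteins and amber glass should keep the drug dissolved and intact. Having enough plasma does not make it the right meal, though. How does it differ from what a mosquito takes from a villager? It lacks red cells, which supply most of the protein and could affect how much drug is retained and absorbed. We cannot predict the size or direction of any shift, or assume that both species share it. Good feeding and healthy vehicle controls would not settle this, since neither measures the drug's potency.

We will therefore obtain fresh human whole blood for every feed. The AB plasma will serve for intermediate dilutions in amber glass, added at one part to 99 parts blood with matched DMSO. After a pilot to bracket each species' response, we will feed age-matched females at 37 °C, keep forty engorged per cup on sucrose, and fit day-ten mortality allowing for cohort and control deaths. Clients will receive each species' LC50 and confidence interval, stated as parent ivermectin in whole blood.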